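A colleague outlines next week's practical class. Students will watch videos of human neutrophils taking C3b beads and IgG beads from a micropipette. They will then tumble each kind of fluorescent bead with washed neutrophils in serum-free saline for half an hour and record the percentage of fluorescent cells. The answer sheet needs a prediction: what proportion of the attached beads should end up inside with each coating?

Predict that most attached IgG beads will be inside, while a larger share of C3b beads stays on the surface. Your own bead preparation could behave differently, so rehearse with it. Similar pull-in speed and cortical tension by pipette describe how engulfment proceeds and give no count of how often it happens.

The planned readout cannot test this prediction. A cell with one bead inside and five outside is just as positive as a cell with six inside, even if you darken the external beads.

Give the class beads tagged with an Atto647 oligonucleotide and matched for opsonin density. Have them shake ten beads per cell for 25 minutes at 37°C, chill the tubes and divide each in two. One portion gets buffer, and the other gets complementary quencher oligonucleotide to 1 µM. After ten minutes on ice, they fix and run both, checking that quencher extinguishes free beads.

Rewrite the worksheet to ask for quenched over unquenched mean cell fluorescence, each minus background, compared within the same donor.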